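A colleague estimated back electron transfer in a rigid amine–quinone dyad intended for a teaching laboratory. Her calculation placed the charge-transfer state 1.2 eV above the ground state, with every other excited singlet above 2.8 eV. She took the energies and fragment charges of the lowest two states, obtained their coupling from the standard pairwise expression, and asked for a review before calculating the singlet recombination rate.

The pairwise treatment is appropriate. It becomes unreliable when charge-transfer states lie within a few tenths of an electronvolt of local excitations. Mixing can then distort the off-diagonal charge element, and the gap to the ground state magnifies the distortion. In this dyad, all other singlets are at least 1.6 eV above the charge-transfer state, so that source of error is absent.

She should keep her two-state fragment charge difference value,

|V| = |ΔE Δq₁₂| / √[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²],

in which ΔE is the vertical gap and Δq is the donor-minus-acceptor charge matrix. Her next step is to find the driving force using relaxed geometries and state-specific solvation. Provided the coupling is weak and the states are localized, she can then calculate a Marcus–Levich–Jortner rate.

Experience with pairwise couplings varies between groups, so she should make the usual comparison with a measured lifetime, bearing in mind the rate's sensitivity to the energetics. Nothing in her spectrum calls for a multistate calculation, and the work can proceed as planned.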